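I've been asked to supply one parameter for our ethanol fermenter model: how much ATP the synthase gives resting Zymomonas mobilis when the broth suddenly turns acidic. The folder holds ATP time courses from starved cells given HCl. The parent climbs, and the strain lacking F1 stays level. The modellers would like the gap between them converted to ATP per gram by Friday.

Nothing here shows that the starved mutant could make ATP at all. If its substrate-level production has failed too, the gap could inflate my parameter, since a metabolically healthy FO deletion can still gain ATP after acid.

I'll request the parent and both deletions, with each starved batch divided among acid, mock and 5 mM glucose. After correcting for baseline and mock, I'll subtract only a mutant whose glucose response resembles the parent's. The modellers get that difference as provisional, with any residual marked unexplained. If neither mutant passes, I can't supply the number.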